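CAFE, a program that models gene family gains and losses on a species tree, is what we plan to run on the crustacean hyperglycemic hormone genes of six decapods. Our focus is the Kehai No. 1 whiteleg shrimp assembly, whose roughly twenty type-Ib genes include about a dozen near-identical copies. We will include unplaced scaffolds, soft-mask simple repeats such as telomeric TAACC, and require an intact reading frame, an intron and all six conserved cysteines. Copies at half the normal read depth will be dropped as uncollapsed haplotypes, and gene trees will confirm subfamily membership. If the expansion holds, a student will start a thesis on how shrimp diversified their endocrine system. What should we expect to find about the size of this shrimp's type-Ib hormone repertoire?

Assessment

A dozen near-identical copies must either have arisen very recently, been homogenised, or been assembled more than once. Uncollapsed haplotypes would show about half the normal depth, so the planned filter handles those. Decayed pseudogenes and processed retrocopies should fail the reading frame, cysteine and intron requirements. Uneven assembly quality could hide copies in the other five decapods and exaggerate the contrast, but it would not create the shrimp's extra sequences.

That leaves what the copies are sitting in. CAFE treats every count as the same kind of host gene, gained or lost along a lineage. A gene carried inside a larger repeated element would multiply whenever that element did, without any endocrine diversification.

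Whiteleg shrimp has such an element. The endogenous nimavirus Nimav-1_LVa, a relative of white spot syndrome virus, occurs in multiple copies in the Kehai No. 1 assembly and inserts into telomeric TAACC repeats. It carries host-like genes with introns, including one from the crustacean hyperglycemic hormone family. Repeated viral genomes would readily explain a block of nearly identical hormone genes.

Would the filters remove them? A captured gene can keep its intron, reading frame and six cysteines. Integrated copies can have normal depth, or more if collapsed, and a gene tree would group them with the subfamily they came from. Masking TAACC leaves the inserted sequence untouched, while including unplaced scaffolds brings in just the regions where it is likely to lie. CAFE could then report a convincing expansion that mostly counts viral insertions.

I expect the shrimp's own type-Ib repertoire to be nearer eight than twenty. I think viral cargo is the likely explanation for the near-identical dozen, though I am less sure of the exact split. Before assigning the thesis, I would compare each copy and its flanks with Nimav-1_LVa, then run CAFE with virus-borne copies excluded from all six species. Only an expansion that remains would justify a project on endocrine diversification.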